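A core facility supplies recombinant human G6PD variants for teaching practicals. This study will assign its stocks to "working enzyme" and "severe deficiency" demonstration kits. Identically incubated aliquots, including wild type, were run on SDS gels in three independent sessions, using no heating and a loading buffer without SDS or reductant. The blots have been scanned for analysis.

The primary measure will be slowest-dimer intensity divided by the summed intensities of monomer and all three dimer bands, each boxed separately and corrected for background. An excess over wild type, with diminished monomer, will nominate a stock for the deficiency kit.

Sorting by overall dimer could swap the kits. Working G6PD becomes roughly 70% monomer here, whereas variants that bind structural NADP+ poorly remain as slow, defective dimers.

This behavior has not held uniformly across laboratories, so staff must check every assignment by activity assay, including stocks that look normal.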